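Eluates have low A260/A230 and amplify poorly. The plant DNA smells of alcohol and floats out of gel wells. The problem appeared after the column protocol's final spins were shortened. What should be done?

Restore the full final spins, because the eluates almost certainly contain residual wash buffer. Ethanol explains the smell and the floating samples, and it inhibits PCR. The low A260/A230 points to salts carried over with it, since ethanol itself absorbs little at 230 nm.

For new extractions, finish the protocol as follows.

1. Perform every wash at the specified volume, speed and time.
2. Empty or replace the collection tube, then spin the empty column for the full drying time, typically 2 to 3 minutes at the highest permitted speed.
3. Move the column to a clean tube without letting its tip touch the flow-through. If it does, spin again.
4. Leave the lid open for 2 to 5 minutes, then apply elution buffer to the center of the membrane and elute as usual.

The existing DNA can usually be rescued. For routine PCR, leave the tubes open but protected from dust at 37 to 50 °C for 15 to 30 minutes, or use a vacuum concentrator briefly. Then test the DNA undiluted and at 1:10 alongside a known good control. Better amplification after dilution indicates that some inhibitor remains, and the diluted sample may be all that is needed.

Evaporation does not remove salts, so for sequencing or persistent failures, use a cleanup column, magnetic beads or reprecipitation. To precipitate, add 0.1 volume of 3 M sodium acetate at pH 5.2 and 2.5 volumes of ethanol, chill, and spin for 15 to 20 minutes at full speed. Wash twice with 70% ethanol, air dry briefly, dissolve in 10 mM Tris and measure the concentration again.

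Check a few samples before processing the rest. They should sink into the wells and amplify normally. If the ratio stays low, add another wash and use less tissue to reduce salt and polysaccharide carryover. Below about 20 ng/µL the ratio is unreliable, so judge those samples by amplification.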